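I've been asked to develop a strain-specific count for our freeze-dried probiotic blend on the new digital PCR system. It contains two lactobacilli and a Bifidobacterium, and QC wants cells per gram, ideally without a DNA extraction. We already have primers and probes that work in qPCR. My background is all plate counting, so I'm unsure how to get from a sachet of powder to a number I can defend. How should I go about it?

I'd put diluted whole cells straight into the reaction, let the initial heating open them inside the partitions, and validate each strain separately. First agree with QC whether they mean total or viable cells, because PCR also counts dead ones.

1. Check each assay against the other two strains and close relatives, and confirm that its target is chromosomal and single copy.

2. Rehydrate 1 g to a final 100 mL in your usual plating diluent for 15 to 30 minutes and homogenise. Check under the microscope, since a chain or clump counts as one. Vortexing with 0.05% Tween 80 can help.

3. Pellet and wash an aliquot to remove free DNA, checking for cell losses, then dilute in low-EDTA TE. Aim for 200 to 2,000 cells per µL of reaction. Minor strains may need their own dilution.

4. Start with your mix's recommended oligo concentrations, often 900 nM primers and 250 nM probe. Try 95°C for 10 minutes, then 40 cycles at your qPCR annealing temperature. Include blanks, purified DNA and filtered suspension to measure remaining free DNA.

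5. Multiply the reported copies per µL by reaction volume over template volume, then by the further dilution and the original suspension volume in µL, and divide by powder mass. For example, 500 per µL with 2 µL in 20 µL, a 100-fold dilution and 1 g in 100 mL gives 50 billion cells per gram.

6. Compare fresh single-strain cultures and powders with microscopy or flow cytometry, plus plates. Then establish dilution linearity, recovery from excipient, and precision across three lots, days and two analysts. A CV under 15% is a reasonable goal.

Low counts with many intermediate partitions suggest poor lysis, so try longer heating first. Bead beating is the fallback, but it counts genome copies, which can exceed cells. For a viability claim, add PMA treatment, starting around 25 to 50 µM, validate it with heat-killed controls and report membrane-intact cells.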